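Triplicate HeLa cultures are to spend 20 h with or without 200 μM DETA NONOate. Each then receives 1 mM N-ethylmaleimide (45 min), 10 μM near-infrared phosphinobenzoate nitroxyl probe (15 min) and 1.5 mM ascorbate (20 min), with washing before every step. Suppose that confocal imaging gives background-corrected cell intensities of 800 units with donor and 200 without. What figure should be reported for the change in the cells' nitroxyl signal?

The obvious reading is 800/200, a fourfold increase. Ascorbate can reduce nitric oxide to nitroxyl, so could leftover donor switch on the probe without any help from the cells? That would require an appreciable amount of donor to remain when the ascorbate arrives. Here the donor is removed an hour earlier, with three washes in between. Even a rough 5% carryover per wash would leave only about 25 nM of a slowly releasing compound, against 10 μM probe, and free nitric oxide would be long gone. That is far too little to explain the difference. Report a fourfold nitroxyl probe signal in donor-treated cells, a 300% increase over controls.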